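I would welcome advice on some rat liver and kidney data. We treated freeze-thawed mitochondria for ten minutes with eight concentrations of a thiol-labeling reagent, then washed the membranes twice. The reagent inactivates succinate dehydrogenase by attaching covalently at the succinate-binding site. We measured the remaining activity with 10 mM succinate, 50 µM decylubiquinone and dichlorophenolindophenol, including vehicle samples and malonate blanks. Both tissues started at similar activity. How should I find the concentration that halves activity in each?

The standard analysis fits the dye reduction rates directly, and its weakness is that added decylubiquinone can displace a reversible quinone-site inhibitor, making it seem less potent. For that kind of compound, you would omit quinone, follow succinate:cytochrome c reductase, and check complex III with glycerol-3-phosphate.

Your reagent, however, is covalently fixed at the succinate site before the assay begins. Quinone cannot compete it off, so your measurements are suitable as they stand.

1. Take the initial linear slope of each trace at 600 nm and subtract its malonate blank.

2. Divide by the corrected rate of the vehicle sample from the same tissue that went through the same washes.

3. Fit the remaining fraction to 1/(1 + ([I]/IC50)^h), where [I] is the concentration during treatment and h describes the steepness.

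4. Compare log IC50 between tissues across independent preparations.

Quote the ten-minute exposure beside each value, because covalent inactivation progresses with time. You have no need to set up another assay.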